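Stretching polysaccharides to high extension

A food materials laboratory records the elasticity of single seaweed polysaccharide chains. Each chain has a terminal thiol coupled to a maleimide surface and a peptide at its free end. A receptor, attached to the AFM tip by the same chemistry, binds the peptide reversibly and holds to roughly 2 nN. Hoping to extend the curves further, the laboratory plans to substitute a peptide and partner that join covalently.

The substitution may shorten the usable force range. A newly formed maleimide-thiol anchor contains a succinimide ring, and becomes stronger once that ring hydrolyzes. Because stretching encourages hydrolysis, a receptor that releases and recaptures chains probably conditions its own anchor. A covalently captured chain is instead pulled until something breaks on the first attempt, usually before much conditioning can occur.

For the widest range, retain the reversible receptor. Where covalent capture is required, address both attachments, because the weaker one sets the limit. The options are a different coupling chemistry, mildly alkaline incubation after conjugation, or a preliminary stretch below the rupture force. Each needs validation, and alkali may damage the capture protein. Stiffer cantilevers should be unnecessary with untreated anchors.

This expectation rests on little direct evidence, so measure it on the chains in question. Collect single-tether curves with untreated and pre-hydrolyzed anchors, and compare median and upper-percentile detachment forces at equal loading rates. An increase points to the closed ring. No change suggests incomplete hydrolysis or another weak link.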